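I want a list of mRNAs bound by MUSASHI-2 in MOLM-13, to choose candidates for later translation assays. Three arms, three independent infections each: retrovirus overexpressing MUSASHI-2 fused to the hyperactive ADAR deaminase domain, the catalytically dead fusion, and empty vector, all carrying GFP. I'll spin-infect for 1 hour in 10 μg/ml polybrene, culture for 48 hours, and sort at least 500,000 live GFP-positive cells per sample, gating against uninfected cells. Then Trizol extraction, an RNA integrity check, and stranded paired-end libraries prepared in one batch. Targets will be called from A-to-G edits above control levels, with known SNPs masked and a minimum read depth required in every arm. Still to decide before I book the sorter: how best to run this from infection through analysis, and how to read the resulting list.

The handling steps matter chiefly if they create A-to-G differences specific to the active fusion. Polybrene, spinning and retroviral infection can stress cells and might induce endogenous ADAR1. However, all arms share those steps, and the dead fusion also reproduces MUSASHI-2 overexpression, so this editing should be removed by the comparison. A short, cold sort offers little opportunity for new editing, while Trizol and batch-matched library preparation should not produce reproducible, arm-specific changes.

The deaminase itself can edit RNA that MUSASHI-2 has not selected, and neither control measures that. Without its own RNA-binding domains, though, it should edit much less efficiently than when tethered. This background, along with extra binding from overexpression, is more likely to contaminate the weak end of the list than to dominate its strongest candidates.

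The plan can go ahead as designed. Sort all arms at 48 hours using comparable GFP windows, keep cells cold, and pellet and lyse them promptly so that sheath fluid does not dilute the Trizol. Treat with DNase, select poly(A) RNA, and aim for roughly 40 to 60 million read pairs per sample. Call edits with strand taken into account, excluding duplicates, read ends and ambiguous alignments. Reasonable starting filters are 20 reads per site in every arm and editing about 10 percentage points above both controls, consistent across infections. Enrichment in 3′ UTRs near UAG-containing motifs would support specificity.

Read the list as mRNAs contacted by overexpressed MUSASHI-2, ranked by reproducibility, editing fraction and number of sites. Absence does not exclude binding, and editing does not establish translational control. Test the chosen candidates by perturbing endogenous MUSASHI-2 in cells without the fusion.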